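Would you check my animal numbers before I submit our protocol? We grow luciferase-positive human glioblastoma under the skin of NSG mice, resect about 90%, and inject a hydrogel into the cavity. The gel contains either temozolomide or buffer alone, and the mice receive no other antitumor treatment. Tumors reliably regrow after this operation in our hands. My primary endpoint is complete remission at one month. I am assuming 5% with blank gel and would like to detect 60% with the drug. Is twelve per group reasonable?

Yes, your endpoint is suitable and twelve is about right. One-month remission becomes uninformative in this surgical model when human T cells, particularly unexpanded ones, are injected into the cavity, because even control cells can clear most remnants. Your gels contain no T cells, so that source of background cures is absent.

For 80% power and a two-sided 5% test, use n = 7.85 × [p₁(1−p₁) + p₂(1−p₂)]/(p₁−p₂)². Remission rates of 0.60 and 0.05 give about eight per group. This approximation is optimistic for small groups, so twelve is sensible. Confirm it with an exact power calculation and add animals for expected surgical losses.

Image after surgery, enroll mice within a preset residual signal range, and randomize them. Define remission in advance as no palpable tumor and background-level luminescence, and have it scored blind. Specify how early deaths will count. At one month, compare the groups with Fisher's exact test and report the difference in remission with its confidence interval.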